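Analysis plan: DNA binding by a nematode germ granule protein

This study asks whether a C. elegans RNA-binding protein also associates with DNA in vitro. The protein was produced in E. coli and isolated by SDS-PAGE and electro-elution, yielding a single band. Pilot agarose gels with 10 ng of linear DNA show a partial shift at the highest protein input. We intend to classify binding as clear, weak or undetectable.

Classification will rest on parallel titrations of RNase-pretreated and mock-incubated protein, because host RNA can persist through electro-elution and make a DNA binder appear inactive. The readout will be loss of free probe. DNA incubated with RNase alone must remain unshifted, and probe-free lanes must lack the shifted band.

We will assign "weak" or "undetectable" only when treated protein is soluble, shows no RNA by gel, and has an A260/280 around 0.5–0.7 following removal of digestion products. Residual RNA or precipitation will prompt repurification by anion exchange or on-column urea washes with refolding, followed by retesting.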